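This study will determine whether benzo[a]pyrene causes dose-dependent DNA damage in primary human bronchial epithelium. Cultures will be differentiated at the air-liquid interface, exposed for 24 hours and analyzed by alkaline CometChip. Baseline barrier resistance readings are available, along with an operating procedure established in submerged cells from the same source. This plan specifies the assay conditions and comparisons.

The cultures are differentiated, whereas the procedure was established in monolayers. Detecting bulky adducts relies on hydroxyurea (HU) and cytarabine (AraC) to retain excision intermediates as strand breaks. At the customary 1 mM and 10 µM, these inhibitors raise damage in differentiated vehicle controls and narrow the measurable response. Our provisional condition will therefore be fourfold lower, at **0.25 mM HU and 2.5 µM AraC**.

**Calibration.** Support for that condition comes from a single laboratory, so a pilot will cover 0, 0.125, 0.25, 0.5 and 1 mM HU at a fixed HU:AraC ratio of 100:1. Every level will receive vehicle or 0.57 µg/cm² benzo[a]pyrene, since 0.23 µg/cm² or less may be undetectable. An acceptable pair must reveal damage, cause no cytotoxicity itself and keep controls from exceeding 20–30% tail DNA. A change of donor, medium or duration will trigger recalibration.

**Exposure.** Inhibitors will remain in the basal medium throughout. After mucus removal, doses will be applied apically in buffered saline containing 0.5% DMSO. On a 0.33 cm² insert, the pilot dose requires 25 µL at 7.5 µg/mL.

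**Harvest.** Scraped cells will spend 10 minutes at 37°C in 0.025% trypsin and 0.75 mg/mL collagenase. After trypsin inhibitor is added, they will be dispersed, diluted and loaded into 40 µm microwells with minimal time at room temperature.

**Comparisons.** The main series will span 0.04–1.14 µg/cm² in inhibited and uninhibited arms. Insert medians of percent tail DNA will be compared with vehicle from the same arm. Controls should lie near 20% and at 10–20%, respectively.

**Interpretation.** CYP1A1 induction will indicate metabolic competence. Apical lactate dehydrogenase and barrier resistance will flag toxicity, particularly at the highest inhibited dose. Ethyl methanesulfonate should respond in both arms and cannot validate trapping. An inhibitor-dependent increase will support excision repair without identifying the adduct.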